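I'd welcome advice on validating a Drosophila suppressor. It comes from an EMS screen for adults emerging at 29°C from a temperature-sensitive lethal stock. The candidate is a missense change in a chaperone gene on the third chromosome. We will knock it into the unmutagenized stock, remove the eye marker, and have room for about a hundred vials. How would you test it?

Be careful about letting the conditions that selected one line decide whether a different line works. When a readout has a threshold, moderate activity can give no more signal than none. The yeast membrane-linking complex CORVET, for instance, looks inactive in a lipid mixture devised for a less demanding relative, yet works when given more of one lipid.

For you, the borrowed recipe would be 29°C. Your original flies passed with all their induced variants, whereas the knock-in must manage alone. It might restore considerable function without producing adults, and send you chasing another gene.

I would therefore include slightly less restrictive temperatures. In nematodes, half a degree can uncover a recreated suppressor that looks almost inert under screening conditions, probably for want of helper variants. Whether your flies behave that way needs testing.

Rear the parent at 29, 28.5, 28°C and onward until a few adults emerge. Settle on that range before scoring knock-ins, then compare egg-to-adult survival of parent, isolate and independent edited lines at each step, keeping shift timing identical. Revert the candidate in the isolate too, and rule it out only if both reversion and the whole series show no effect.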